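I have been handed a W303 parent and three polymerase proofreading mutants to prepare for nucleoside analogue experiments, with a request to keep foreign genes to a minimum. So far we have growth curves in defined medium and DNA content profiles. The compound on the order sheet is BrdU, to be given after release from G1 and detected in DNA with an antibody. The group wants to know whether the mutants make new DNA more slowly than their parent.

I will use the standard labelling pair, the human transporter hENT1 and herpes thymidine kinase.

I would choose differently if the job were sensitising yeast to araA and araC. On defined medium lacking thiamine, adenine, uracil and leucine, those drugs enter well enough and are held back mainly at their first phosphorylation. Two genes are then best spent on human adenosine kinase and deoxycytidine kinase.

Our compound, however, is BrdU, a thymidine analogue. There is no ara nucleoside to activate. Budding yeast lacks thymidine kinase and takes up BrdU poorly, so both parts of the usual design have a job to do.

My plan is as follows.

1. I will integrate the same hENT1 and thymidine kinase cassette at the same locus in all four strains. I will confirm integration and copy number, since unequal dosage could change the signal.
2. I will run a short BrdU titration on the engineered parent and choose a dose that labels clearly without disturbing its DNA content profile.
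3. I will include a culture without BrdU and a strain without the cassette to establish background.
4. I will arrest the cells in G1, release them into BrdU and collect samples through S phase, keeping part of each sample for flow cytometry.
5. I will extract and denature the DNA, load equal amounts on a membrane and probe with the antibody. A dilution series will show whether the signal is in the linear range.
6. I will repeat the time course with independent transformants and compare how quickly the signal rises.

If a mutant labels slowly, I will check its budding and DNA content to distinguish late release from slow synthesis. Nothing here calls for a new construct, so I can request the ordinary cassette today.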